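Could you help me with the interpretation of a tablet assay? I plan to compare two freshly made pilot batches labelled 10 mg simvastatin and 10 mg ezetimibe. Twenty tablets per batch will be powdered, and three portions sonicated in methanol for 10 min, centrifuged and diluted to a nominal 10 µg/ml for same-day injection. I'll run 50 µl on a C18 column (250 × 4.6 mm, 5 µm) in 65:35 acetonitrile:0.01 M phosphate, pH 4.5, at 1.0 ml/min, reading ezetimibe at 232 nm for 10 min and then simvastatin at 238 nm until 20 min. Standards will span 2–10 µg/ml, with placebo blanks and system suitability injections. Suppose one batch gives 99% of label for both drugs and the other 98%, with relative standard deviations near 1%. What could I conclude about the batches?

Agreement between two batches could mislead if extraction or detection imposed a common ceiling. A powder portion equivalent to one tablet contains 10 mg of each drug, giving roughly 0.2–0.4 mg/ml in a typical 25–50 ml of methanol. Both drugs are far more soluble than that, and ten minutes of sonication should extract a fine powder well. Substantial losses would also be hard to reconcile with results of 98–99%.

Each injection delivers 0.5 µg of each drug, well below the capacity of this column. With absorptivities of roughly 0.04–0.06 absorbance units per µg/ml in a 1 cm cell, even the undiluted solution would read only about 0.4–0.6, so detector saturation is unlikely. The nominal concentration sits at the top of the calibration range, but the reported values correspond to 9.8 and 9.9 µg/ml and fall within it. Any slight overshoot by individual portions would add negligible error.

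Simvastatin can also open its lactone ring, which would lower its apparent content. A loss of a percent or more would matter to this comparison, but hydrolysis is slow near pH 4.5, the run lasts only 20 minutes, and solutions are injected the same day. Appreciable loss is therefore unlikely. The placebo blanks and suitability injections cover excipient interference and confirm that each peak falls within its wavelength window.

Both batches can be concluded to have mean contents close to label, about 9.9 and 9.8 mg of each drug per tablet, comfortably within typical assay limits. With three portions and 1% relative standard deviation, the one-point difference has a standard error of about 0.8 points and a 95% interval of roughly ±2.3 points, so it does not establish a real difference. The conclusion applies to average content, since pooled powder does not measure tablet-to-tablet uniformity or dissolution.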